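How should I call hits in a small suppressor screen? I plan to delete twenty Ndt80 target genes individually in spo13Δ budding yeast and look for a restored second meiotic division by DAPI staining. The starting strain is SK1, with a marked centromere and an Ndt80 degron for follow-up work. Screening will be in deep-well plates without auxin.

All your candidates answer to one regulator, and that regulator has been altered. Even a dormant attachment can make a protein scarcer, and mutants can be sensitive to a drop that ordinary cells shrug off. Its influence therefore needn't be equal across your plate.

For Ndt80, the degron can mean roughly tenfold less protein, with or without the auxin receptor TIR1. Wild-type meiosis looks much as usual, but about half of spo13Δ cells may divide twice. Irrelevant deletions would look like hits.

Establish what the tag does first. Score tagged and untagged spo13Δ, and compare their Ndt80 at matching stages with an antibody raised against Ndt80. Shortlist deletions by how far they exceed their own spo13Δ parent in independent cultures. Then test each, alone and with spo13Δ, in both backgrounds. Call it an independent suppressor only if it rescues without the tag, and otherwise record the effect as tag-dependent.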